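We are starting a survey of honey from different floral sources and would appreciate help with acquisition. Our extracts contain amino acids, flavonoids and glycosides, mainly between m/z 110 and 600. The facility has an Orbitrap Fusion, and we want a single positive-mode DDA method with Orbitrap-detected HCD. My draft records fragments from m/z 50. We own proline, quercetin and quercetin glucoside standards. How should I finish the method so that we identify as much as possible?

The most important change is to raise the first mass. Although 50 works on a Q Exactive, a Fusion can detect fragments poorly above roughly five times the start, probably because it does not transmit the whole range efficiently. Your draft therefore puts precursors above about m/z 250 at risk, including most flavonoids.

1. Enter a fixed first mass of m/z 85 as a working compromise.

2. Multiply the start by five to estimate its reach, which is about 425 here. This is a guide and not a sharp cutoff. If you need a fragment well beyond it, test a start near that fragment's m/z divided by five, such as 110 for an ion at 550.

3. Cover what you have excluded. Proline's main fragment is at m/z 70, so add a scan or injection from 50 for precursors below 250. Your largest glycosides may need their own higher start. Validate either addition with standards.

4. Test your instrument, because the evidence for this ratio is thin and other labs have had mixed results. Acquire all three standards from 50, 70, 85 and 100, holding collision energy and ion filling constant. Compare the absolute intensities of heavy fragments and surviving precursor. Anything that recovers as the start rises was being lost to the scan range. Choose the lowest start that keeps the ions you need.

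5. Tune collision energy afterward, since missing heavy ions can look like excessive fragmentation. Begin with stepped normalized energies of 10, 30 and 50%, and look for a precursor at 15–45% of the base peak.

6. Plot the final spectra head-to-tail against references over their shared mass range. Judge quercetin and its glucoside separately, because an excellent proline match says nothing about the upper end of the scan.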